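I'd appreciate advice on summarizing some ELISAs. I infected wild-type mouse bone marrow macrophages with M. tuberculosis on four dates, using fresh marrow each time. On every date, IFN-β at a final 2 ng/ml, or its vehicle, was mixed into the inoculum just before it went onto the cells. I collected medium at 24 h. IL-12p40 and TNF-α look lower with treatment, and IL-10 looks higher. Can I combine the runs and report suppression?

Most people would calculate a treated-to-vehicle ratio for each run and combine the ratios, and that is right here.

Pooling becomes misleading when runs differ in how long the cells saw IFN-β before infection. A lead of 8–12 h can raise p40 and TNF-α even as IL-10 rises, so an average across schedules can blend opposite effects. Your cytokine arrived with the inoculum every time. You have one schedule, and suppression is its expected result.

Average the replicate wells within each date, then divide treated by vehicle for each cytokine. Take the logarithms of the four ratios, calculate their mean and its 95% t interval with three degrees of freedom, and transform back. Plot the individual ratios beside that estimate. Percent suppression is 100 × (1 − ratio).

If the intervals support what you see, write that IFN-β added at infection lowered IL-12p40 and TNF-α and raised IL-10 at 24 h. That pattern is consistent with suppression through IL-10, although it does not prove the mechanism. You need no further wells to report it.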